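A change of form can pass for disappearance when detection hinges on one trait. Richelia, a symbiont of diatoms, is counted on filters by its orange fluorescence. In certain blooms it is red instead, for reasons unknown, and goes uncounted.

Sequencing that requires a monophosphate likewise overlooks RNA ends bearing a hydroxyl. In a Bacillus mutant lacking RNase J1, they register only once trimmed, which misplaces the cut. Both methods miss material that is present.

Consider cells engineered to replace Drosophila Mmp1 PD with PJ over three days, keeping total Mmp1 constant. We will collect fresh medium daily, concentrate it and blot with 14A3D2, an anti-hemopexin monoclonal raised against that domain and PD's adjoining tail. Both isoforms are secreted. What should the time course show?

The target changes form while the probe stays the same, so signal will persist only if the recognised trait does. PD matches the orange symbiont and capturable end, and PJ their hidden counterparts. Expect the band to fade without a replacement, falsely suggesting that secretion has stopped.

This blind spot is specific to the antibody. It recognises PF, the same protein as PD and PG, and also PC, but not PJ. Its epitope probably lies in roughly 30 residues beyond the hemopexin domain that PJ lacks. Align each isoform with the entire immunogen before choosing a probe, and follow this switch with a common-domain antibody checked on both proteins, which should show a steady total.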